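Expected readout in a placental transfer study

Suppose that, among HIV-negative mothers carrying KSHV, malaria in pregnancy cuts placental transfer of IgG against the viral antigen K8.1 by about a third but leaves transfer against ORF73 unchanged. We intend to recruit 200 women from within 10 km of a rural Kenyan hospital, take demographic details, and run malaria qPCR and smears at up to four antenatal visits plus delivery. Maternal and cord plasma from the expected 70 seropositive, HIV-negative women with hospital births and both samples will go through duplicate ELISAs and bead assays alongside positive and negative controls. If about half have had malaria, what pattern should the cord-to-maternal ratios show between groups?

The K8.1 cord-to-maternal ratio should be about a third lower in the malaria group, while ORF73 ratios should be similar between groups. For example, if unexposed pairs have a typical K8.1 ratio of 0.9, exposed pairs should centre near 0.6, with some overlap between individuals.

Dividing each cord value by its maternal value accounts for how much antibody the mother had available, so the ratio reflects transfer. The infant contributes very little IgG of its own.

Could ordinary scatter hide the difference with only about 35 pairs per group? A one-third reduction is about 0.4 on the natural log scale. Assuming a rough standard deviation of 0.4 to 0.5 for log ratios, the standard error of the group difference would be 0.10 to 0.12. The effect is then three to four standard errors, so it should be detectable.

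Comparing geometric mean ratios, malaria-exposed over unexposed, should give about 0.67 for K8.1 and about 1.0 for ORF73.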